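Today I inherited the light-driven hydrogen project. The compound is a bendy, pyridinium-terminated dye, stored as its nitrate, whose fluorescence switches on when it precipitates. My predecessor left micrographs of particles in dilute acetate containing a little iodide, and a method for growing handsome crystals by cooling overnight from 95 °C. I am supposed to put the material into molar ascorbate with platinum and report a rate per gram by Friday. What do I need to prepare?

Those micrographs tell me nothing certain about ascorbate. I might expect a stronger electrolyte to drive assembly further, but which anion is present can count for more. Excess ascorbate may take over as counterion and dissolve the particles, leaving a dim dye that bleaches and makes no hydrogen. Nitrate will help little.

So my first job is a fresh iodide titration in 1 M ascorbic acid at pH 4, using 0.1 mM dye, with quantum yields and microscopy. Acetate may need under a millimolar, while this medium may need tens. I will work where emission flattens.

Provisionally, each vial gets 3 nm platinum particles to about 8 µM metal, then 25 µL of 1 M sodium iodide per final millilitre, nitrogen, stirring and white light at 100 mW/cm². Fear of poisoning is no reason to omit iodide, as hydrogen still evolves.

I will also drop the overnight cooling. Fast precipitation can give about tenfold more activity, probably partly through greater surface area. That is known for just one dye family, so one annealed set will test it.

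My controls are water in place of salt and, after reaction, separate assays of filtrate and solid.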